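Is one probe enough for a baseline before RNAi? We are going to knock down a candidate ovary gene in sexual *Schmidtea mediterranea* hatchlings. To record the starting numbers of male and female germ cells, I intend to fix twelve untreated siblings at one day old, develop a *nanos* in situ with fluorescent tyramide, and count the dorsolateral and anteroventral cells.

**Accepted answer:** It is enough for the male count, since dorsolateral *nanos*+ cells also express *piwi-1*. Anteroventrally, around six in ten show no *piwi-1* and are unlikely to be germ cells. Including them makes the female baseline about 2.5 times the double-positive figure.

Add *piwi-1* and check the overlap in several day-old siblings, trusting negatives only where neoblasts at that depth stain clearly. Avoid relying on *klf4l*, as almost half of female double positives lack it. If *nanos*-only cells are common, take double positives as your working baseline and log the others in their own column.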